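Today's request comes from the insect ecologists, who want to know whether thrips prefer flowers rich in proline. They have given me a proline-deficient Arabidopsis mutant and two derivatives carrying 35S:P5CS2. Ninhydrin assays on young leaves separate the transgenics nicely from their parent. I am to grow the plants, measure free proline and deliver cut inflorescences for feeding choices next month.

The insects will be choosing between flowers, and I only have numbers for leaves. Around flowering, 35S:P5CS can go quiet and proline can sink to the mutant level. With ordinary watering, I might deliver two equivalent foods. Throwing out lines that fade could cost me both.

Mild salt can return floral proline to roughly the unstressed wild-type level. I'll dissolve 5.84 g NaCl per liter, giving 100 mM, and water with it twice a week from the start of flowering to the last cutting. I need parent, transgenics and wild type, each with and without salt, and at least three inflorescence assays per group.

Salt might itself affect feeding, so the choice must be between salted transgenics and salted parents, once I've confirmed a clear proline difference. Thrips also eat pollen. This dose doesn't appear to worsen pollen defects, but I'll inspect salted wild type and dilute if necessary.

The evidence comes from a single group and the mechanism is unknown, so my assays decide. If unsalted flowers keep both expression and proline high, I can omit the salt.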